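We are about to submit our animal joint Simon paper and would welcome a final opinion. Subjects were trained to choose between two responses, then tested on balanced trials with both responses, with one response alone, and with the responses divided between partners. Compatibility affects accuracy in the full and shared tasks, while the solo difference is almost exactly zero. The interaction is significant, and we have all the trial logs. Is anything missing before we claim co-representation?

Open the logs and count how often each subject responded on solo go and no-go trials. Responding every time gives 50% accuracy at both compatibility levels, so arithmetic alone could explain your zero and your interaction.

If both rates are near one, teach withholding with central cues, confirm that it persists in testing, and rerun the conditions. A solo effect may emerge, though the evidence is limited and inconsistent across labs, so test it yourself. If the control failed and you cannot rerun it, state that these data cannot establish co-representation.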